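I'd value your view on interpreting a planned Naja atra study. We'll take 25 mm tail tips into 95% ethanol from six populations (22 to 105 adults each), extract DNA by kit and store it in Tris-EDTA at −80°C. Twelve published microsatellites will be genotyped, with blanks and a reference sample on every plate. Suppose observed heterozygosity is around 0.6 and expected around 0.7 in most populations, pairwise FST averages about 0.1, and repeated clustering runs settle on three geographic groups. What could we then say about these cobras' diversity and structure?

Let's start with the gap between the two heterozygosities. We get an FIS of 1 − 0.6/0.7, or about 0.14. Inbreeding could produce that, but so could pooling local breeding groups, or null alleles. Published primers were designed on particular snakes, and ours may carry mutations at the primer sites. The reference sample keeps allele sizing consistent across plates but cannot reveal those failures. Null frequencies of roughly 6–8% would explain the whole gap, which is quite plausible. We should see whether the deficit sits in a few loci, suggesting nulls, or runs across all twelve, suggesting a biological cause.

Would that error cancel between populations? It might not, since null frequencies can vary geographically, and they tend to inflate FST somewhat. But to overturn our reading they would have to create most of an FST of 0.1, and nulls at that level should shift it by only roughly 0.01 or so. They would also barely move expected heterozygosity. We can confirm this by recalculating with a null correction.

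Next, we're comparing samples of 22 and 105. Larger samples reveal more alleles, so we rarefy allelic richness, while unbiased heterozygosity and FST estimators are little affected. Clustering can favour splitting large samples and merging small ones, so we can repeat it with about 22 snakes per population. With twelve variable loci and this much differentiation, geographically coherent groups are unlikely to be a sampling artefact.

So we could say that these cobras retain fairly high microsatellite diversity, show a modest heterozygote deficit, and are moderately differentiated, with three broad regional groups consistent with restricted gene flow. Those groups would be reasonable provisional management units, possibly with finer structure inside them. We would leave the cause of the deficit open, and we would not take high heterozygosity as proof that numbers are stable, because it responds slowly to recent decline.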